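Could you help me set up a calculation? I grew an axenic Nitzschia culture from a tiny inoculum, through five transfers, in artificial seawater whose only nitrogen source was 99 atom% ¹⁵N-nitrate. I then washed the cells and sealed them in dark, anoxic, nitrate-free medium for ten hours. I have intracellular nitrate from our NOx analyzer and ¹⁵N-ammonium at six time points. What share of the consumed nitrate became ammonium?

Your data come from two measurements: the analyzer counts all nitrate, while the ammonium assay counts only ¹⁵N. They become mismatched when briefly loaded cells retain older, unlabeled nitrate, and products must then be divided by the store's measured labeled fraction. Your cells, however, grew on tracer alone for five transfers, so no meaningful amount of older nitrate remains.

Use the ordinary calculation. Divide the increase in excess ¹⁵N-ammonium by the decrease in intracellular nitrate, both expressed per vial. Allowing for the tracer's 99% enrichment changes the answer by only about one percent.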